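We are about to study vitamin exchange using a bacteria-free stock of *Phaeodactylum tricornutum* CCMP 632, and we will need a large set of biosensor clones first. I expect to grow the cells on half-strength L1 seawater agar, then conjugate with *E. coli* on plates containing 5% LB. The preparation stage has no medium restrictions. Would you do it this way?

Saving LB for mating is customary, but it overlooks recipient growth. In antibiotic-maintained CCMP 632 with residual bacteria, four days on 5% LB more than doubles harvest and colonies per cell. Those bacteria might mediate the effect; if your stock responds without them, your plan loses over half its clones.

Grow triplicates for four days with and without LB. Count cells, inspect for contamination, and mate equal numbers on LB agar using one donor batch, alongside a no-donor control that should stay empty. Choose plain agar if bacteria flourish or colonies fall. Otherwise, take LB if either yield improves.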